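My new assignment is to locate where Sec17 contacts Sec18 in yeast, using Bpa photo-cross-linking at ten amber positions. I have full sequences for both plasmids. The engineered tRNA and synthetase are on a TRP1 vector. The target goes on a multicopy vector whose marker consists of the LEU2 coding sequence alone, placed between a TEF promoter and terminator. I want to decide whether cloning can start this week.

A rushed contact map could label a residue as noncontacting when it had simply taken up too little Bpa. One reported cause is the leucine tRNA gene that accompanies native LEU2 upstream DNA in some vectors. In pESC-LEU it starts 463 nucleotides before the start codon, and I would remove its HpaI–SfoI segment before making mutants, although the evidence is only qualitative.

My marker has just the coding sequence, driven by a TEF promoter. The native upstream region is absent, and the tRNA gene with it. There is nothing to delete, so I can start with the vector as it is.

I will clone SEC17 with its own promoter, a C-terminal triple FLAG tag and a non-amber stop, then put one amber codon in each copy. The first few will be grown with and without 0.5 mM Bpa to see whether full-length protein depends on it. Once a known contact yields a shifted band only with both Bpa and 365 nm light, I will finish the set.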